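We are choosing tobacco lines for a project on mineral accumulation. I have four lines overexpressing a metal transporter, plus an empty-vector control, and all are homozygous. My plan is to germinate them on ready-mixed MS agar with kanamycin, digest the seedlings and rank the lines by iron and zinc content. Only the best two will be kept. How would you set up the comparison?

I would rank them on MS that you prepare from separate salts, then see whether citrate changes the order. A ready-made mix may carry about 50 µM citrate, which is substantial beside the formula's 100 µM iron and 30 µM zinc. This nonstandard chelator can depress seedling iron and shift zinc differently in different genotypes, so a common medium does not guarantee a general ranking.

Give every line 0, 50 and 100 µM citrate in portions of the same batch, each at pH 5.7, and include your purchased mix for comparison. Omit kanamycin, since your lines need no selection and its effect on iron can add to citrate's. Collect at least three pools per line and medium at an identical age. Divide each line's metal content by the control's on that medium, and test the line-by-citrate interaction.

Favour lines whose advantage persists, and record any citrate-dependent advantage as conditional. The evidence is slim and comes from Arabidopsis, so this series is your check for tobacco. Performance in soil needs its own test.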